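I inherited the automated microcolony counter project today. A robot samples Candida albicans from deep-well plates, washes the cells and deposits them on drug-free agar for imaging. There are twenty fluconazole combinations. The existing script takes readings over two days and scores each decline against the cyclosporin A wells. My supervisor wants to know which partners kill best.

What does this score actually tell me? It measures speed, and automation cannot reveal a recovery that starts after sampling ends. Cyclosporin wells can fall steeply and be proliferating again by 72 h, so matching them promises nothing lasting.

I'll add a 72 h sample for every well and sort by starting log₁₀ viable count minus final log₁₀ viable count. Day-one killing gets its own column. I also need the counter's detection limit, because tiny deposits miss sparse survivors and blank ones must tie. Regrowth is little studied in this format, so I'll hand-plate some wells too.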